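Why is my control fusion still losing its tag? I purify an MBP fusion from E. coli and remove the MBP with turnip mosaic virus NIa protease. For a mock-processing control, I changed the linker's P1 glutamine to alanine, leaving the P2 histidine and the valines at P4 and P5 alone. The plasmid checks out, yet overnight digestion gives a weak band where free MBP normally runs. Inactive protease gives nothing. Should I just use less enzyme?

Less enzyme might only hide the cutting. Your substitution probably created a site one residue earlier, where the old P5 valine occupies P4, histidine occupies P1, and your alanine supplies the small P1′ this protease likes. The products would migrate as usual.

Make P2 and P1 both alanine, then slide the cut two residues each way, one at a time, to check for new pairings of P4 valine and small P1′. Support for this fix is limited to one protein, so digest it beside your current fusions and confirm that neither product appears.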